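When immune cells depleted of Sec22b present antigen poorly, a hurried reader blames only the intended blockage of delivery from the endoplasmic reticulum (ER). But endosomes carrying IRAP, an enzyme that also aids presentation, can disappear as well, possibly by misrouting. An intervention aimed at one function may owe part of its effect to another.

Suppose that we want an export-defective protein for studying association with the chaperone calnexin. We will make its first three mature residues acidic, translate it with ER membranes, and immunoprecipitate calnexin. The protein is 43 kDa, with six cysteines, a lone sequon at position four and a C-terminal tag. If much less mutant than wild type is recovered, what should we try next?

The mutation is being trusted to act selectively in a region with two jobs. Where functions share a small space, disturbing one can disable the other. The counterpart of the overlooked endosomes is the glycan, which calnexin recognises. Its absence could falsely suggest that chaperone binding requires the export motif.

Test glycosylation before scaling up. An acidic stretch between the cleavage site and a nearby intact sequon can yield cleaved protein with no glycan, although not every laboratory's mutants behave this way. Treat the membranes with proteinase K, and run wild type and mutant beside their Asn-to-Gln versions, with and without Endo H. A glycan-free mutant should align with those standards, 2–3 kDa below untreated wild type, and not shift. If it does lack the glycan, try other motif substitutions, keeping one that impairs export but still shifts on digestion.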